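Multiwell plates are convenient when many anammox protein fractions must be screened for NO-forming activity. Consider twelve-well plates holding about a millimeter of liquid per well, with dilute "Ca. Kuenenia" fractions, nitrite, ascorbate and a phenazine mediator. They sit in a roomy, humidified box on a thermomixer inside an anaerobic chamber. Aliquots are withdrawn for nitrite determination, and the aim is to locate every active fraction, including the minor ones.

Use the thermomixer for heat alone. Keep the reactions dark and still at 30 °C, and follow nitrite loss for two to four hours. The generous gas space helps, probably by drawing off NO, and diffusion should clear such shallow, slow reactions adequately. Mixing might seem to add to that benefit, but it can reduce activity and so hide minor fractions. Support for this effect is limited and its mechanism is unknown. Before adopting any mixing, require it to outperform a stationary duplicate plate, with protein-free wells on both for background correction.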